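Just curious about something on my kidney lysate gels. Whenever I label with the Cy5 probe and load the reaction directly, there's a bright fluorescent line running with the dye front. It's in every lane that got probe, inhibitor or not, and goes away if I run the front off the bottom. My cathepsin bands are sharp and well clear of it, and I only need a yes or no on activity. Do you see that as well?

Yes, that line is normal when the reaction is loaded directly. It's unreacted probe, which is small enough to run with the dye front. The probe is in large excess over the cathepsins, so the line looks much the same with or without inhibitor.

With sharp bands well clear of it, there's no need for a cleanup step. If they disappear with inhibitor, you have your yes. Keep running the front off, or trim that strip before scanning so it doesn't dominate the autoexposure, and scan promptly, before any remaining free probe diffuses.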